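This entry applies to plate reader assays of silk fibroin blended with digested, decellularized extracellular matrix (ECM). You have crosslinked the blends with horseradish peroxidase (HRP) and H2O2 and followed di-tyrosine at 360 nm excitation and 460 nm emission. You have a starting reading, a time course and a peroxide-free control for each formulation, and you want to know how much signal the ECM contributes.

The usual first move is to subtract the starting reading or the peroxide-free control. Both can undercount ECM, even making it negative, because its background falls for roughly ten minutes once HRP and peroxide are both present. More peroxide deepens the fall, and neither reference experiences it.

Run ECM alone at every concentration used, alongside silk alone and the blends, with identical doses of both reagents. Read before adding peroxide, immediately afterward, and at least every five minutes. Take the pre-peroxide reading as F(0), or the next reading if dilution matters.

Locate tmin, the lowest point of each averaged ECM-only trace. From then on, calculate E(t) = F(t) − F(tmin), and report D = F(0) − F(tmin) separately. Use F(t) − F(0) for silk, S(t), and blends, B(t). Plot B(t) beside S(t) + E(t), without assuming that they must agree.

If adding D to a blend's plateau changes your conclusion, call it unresolved. Evidence for the dip comes from one ECM source, so inspect your own traces. If they never dip, ordinary subtraction is adequate.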